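## Fura-2 ratios can drift before any stimulus

When you measure response amplitude or recovery by ratiometric calcium imaging, the baseline may not be constant. In Fura-2 recordings of cultured rat oviduct ciliated cells, the 340/380 ratio can drift within a few minutes, even before stimulation. Subtracting a constant baseline then counts drift as response. Downward drift lowers peaks and makes recovery look faster, and upward drift does the opposite.

## Why dividing does not cancel it

The 340 and 380 nm signals can decline at different rates, and the ratio then drifts because division cancels only the decay they share. Unequal fading of the dye is one possible explanation. Another is that background makes up a different share of each channel. Resting calcium could also really be changing, in which case the drift is not an artefact.

## Test the drift, then the extrapolation

Record an unstimulated field for the full experiment length with your usual illumination. Plot both channels and their ratio, with and without background subtraction. If subtraction removes the drift, that is all you need.

If drift remains, repeat with far fewer exposures over the same duration. Less drift points to bleaching or light damage. Unchanged drift points to dye leakage, redistribution or real calcium change.

For remaining drift, the first correction to try is an extrapolated exponential:

1. Record at least 10 seconds of baseline (10 to 50 frames), and fit D(t) = a·exp(−bt) to the whole-field ratio R in those pre-stimulus frames only. Leave out the final frames, since in mechanically stimulated oviduct cells the signal generally has not returned to baseline when a recording of a few minutes ends.
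2. Fit the same window in your unstimulated recording and see whether it predicts the rest. If it misses, extrapolation is unsafe and can add error.
3. If it holds, try correcting with R(t)·D(0)/D(t). Check that unresponsive cells stay flat to the end, and vary b within its uncertainty to see how much amplitude and decay time move.

Don't assume that the drift or this correction carries over to other cells, microscopes, dyes or longer recordings.

## When the plain ratio is enough

Timing a large, abrupt rise by its steepest frame-to-frame increase needs no correction, because slow drift adds little between adjacent frames. For amplitude and recovery, let the unstimulated recording decide. If its drift is negligible beside your smallest response, keep the constant baseline. Otherwise, investigate the source, and extrapolate only if the baseline fit predicts that whole recording.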